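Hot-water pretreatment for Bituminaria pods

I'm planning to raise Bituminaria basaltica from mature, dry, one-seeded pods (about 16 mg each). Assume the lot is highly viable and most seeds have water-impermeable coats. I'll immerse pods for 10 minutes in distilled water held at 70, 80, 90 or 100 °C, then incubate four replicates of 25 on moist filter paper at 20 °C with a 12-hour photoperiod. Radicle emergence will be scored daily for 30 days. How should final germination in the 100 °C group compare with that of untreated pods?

The important detail is that a 16 mg pod will be held at boiling point for a full 10 minutes. That is much harsher than a brief dip, or pouring boiling water over seeds and letting it cool. Heat crosses a millimetre or two of plant tissue in roughly tens of seconds, so the embryo will sit near 100 °C for almost the whole treatment. A coat that excludes water offers very little insulation.

Could the embryo survive that? Dry embryos tolerate heat far better than hydrated ones, and some hard-seeded legumes do withstand minutes of boiling. However, hot water breaks dormancy by opening the coat, and once it opens, water can enter while the seed is still in the bath. Moist tissue at that temperature dies quickly. The seeds whose dormancy is broken earliest are therefore the most exposed, and those that stay sealed may survive but remain dormant.

I would expect low germination at 100 °C, probably similar to or below that of untreated pods, and possibly zero. The controls should also germinate poorly, because only their small permeable fraction can take up water, and that fraction is the most likely to be killed by boiling. The exact ranking depends on this lot's heat tolerance, but you should not count on an improvement. A benefit is more likely at 70 or 80 °C.

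Low germination at 100 °C would not mean that the coats had stayed impermeable. At day 30, open the ungerminated pods and separate hard seeds from swollen or decayed ones. Nick the hard seeds to see whether they germinate, and test the firm, swollen ones with tetrazolium. Add a mechanically scarified control to show the attainable germination, and if you want to use boiling water, try dips of roughly 5 to 30 seconds followed by immediate cooling.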